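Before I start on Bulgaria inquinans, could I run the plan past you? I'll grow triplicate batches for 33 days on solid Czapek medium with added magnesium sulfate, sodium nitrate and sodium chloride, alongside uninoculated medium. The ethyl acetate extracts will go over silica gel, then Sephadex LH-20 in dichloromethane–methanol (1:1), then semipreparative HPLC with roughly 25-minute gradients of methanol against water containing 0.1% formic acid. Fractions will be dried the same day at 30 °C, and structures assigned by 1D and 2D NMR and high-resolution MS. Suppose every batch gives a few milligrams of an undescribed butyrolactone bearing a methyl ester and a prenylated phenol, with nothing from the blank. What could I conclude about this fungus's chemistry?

The methyl ester makes me pause, because the compound meets methanol during purification and the blank could not reveal a fungal acid being esterified. How much conversion would that take? To give milligrams, I would need either substantial conversion or a much larger pool of the parent acid. Yet 0.1% formic acid is a weak catalyst, the eluent contains water, the runs are short, and drying is prompt and cool. The LH-20 step has no added acid. I would expect traces at most from an ordinary carboxylic acid.

The structure also makes biosynthetic sense. Fungi make prenylated aromatic butyrolactones with native methyl esters, butyrolactone I being a familiar example. LC-MS of fresh crude extract, using acetonitrile throughout, would be an easy confirmation, and I would expect the ester to be there already.

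With the compound in every batch and absent from the medium, I would conclude that this strain of Bulgaria inquinans produces a new prenylated butyrolactone, methyl ester included, under these conditions. That points to aromatic prenylation and O-methylation capacity, although it doesn't establish the pathway. Saying that the added salts induced it would require a comparison with unsupplemented cultures.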